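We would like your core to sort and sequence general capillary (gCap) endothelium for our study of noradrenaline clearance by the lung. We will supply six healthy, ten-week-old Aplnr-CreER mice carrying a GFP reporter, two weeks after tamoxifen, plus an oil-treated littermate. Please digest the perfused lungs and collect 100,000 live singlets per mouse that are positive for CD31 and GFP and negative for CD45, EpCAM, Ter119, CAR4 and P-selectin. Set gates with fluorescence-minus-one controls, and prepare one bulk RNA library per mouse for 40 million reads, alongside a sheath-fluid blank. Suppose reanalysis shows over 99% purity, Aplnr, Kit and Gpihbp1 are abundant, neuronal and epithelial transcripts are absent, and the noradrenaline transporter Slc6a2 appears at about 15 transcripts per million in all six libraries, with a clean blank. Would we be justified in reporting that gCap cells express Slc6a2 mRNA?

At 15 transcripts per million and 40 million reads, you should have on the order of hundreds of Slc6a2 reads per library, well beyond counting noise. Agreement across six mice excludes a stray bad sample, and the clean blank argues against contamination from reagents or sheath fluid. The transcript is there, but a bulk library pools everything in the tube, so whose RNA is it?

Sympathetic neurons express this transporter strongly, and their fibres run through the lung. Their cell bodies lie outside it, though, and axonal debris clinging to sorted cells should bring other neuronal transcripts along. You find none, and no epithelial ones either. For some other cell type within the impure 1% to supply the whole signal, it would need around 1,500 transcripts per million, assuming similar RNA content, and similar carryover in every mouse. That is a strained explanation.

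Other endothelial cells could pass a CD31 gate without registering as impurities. CAR4 deals with aerocytes, but keeping veins out depends on every labelled venous cell displaying P-selectin, and none of your controls tests that. Here I am relying on a finding from the little experimental work available on this line, since your results could not reveal it. A small share of labelled cells, roughly one in twenty-five, sit in veins and arteries, and the P-selectin gate mainly targets venous cells that lack GFP already. Slc6a2 is also a known venous transcript in mice of this age.

Those cells would be collected from every mouse, and the 1% ceiling would not apply to them. If they contributed, for example, 3% of the RNA, they would need only 500 transcripts per million to explain your whole signal, while barely diluting Aplnr, Kit or Gpihbp1. That does not show that gCap cells lack the transcript, but your libraries could look the same either way.

You would not yet be justified in making the claim. Describe the sample as gCap-enriched Aplnr-lineage endothelium, and probe sections from matching mice for Slc6a2 RNA alongside Kit and the venous marker Bst1. Name gCap cells as a source only if Kit-positive capillary cells away from venules show clear signal.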